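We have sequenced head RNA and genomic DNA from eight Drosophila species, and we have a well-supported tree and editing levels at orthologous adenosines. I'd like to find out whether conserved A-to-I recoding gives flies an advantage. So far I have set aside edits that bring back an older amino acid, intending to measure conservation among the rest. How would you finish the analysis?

Put those sites back first, and test the whole set against the hypothesis that each just prefers A or G. Bringing back an older residue shows that G was tolerated once, as both adaptation and compensation predict. Meanwhile, some sites you retained may now prefer G. What distinguishes compensation is that G should replace A at least at the neutral rate.

Work through each ancestor-to-descendant path separately.

1. Call ancestral editing from two species other than the tested fly, at least one descended from that ancestor, and average their levels. Leave the tested fly out of conservation filtering too, or you will lose the substitutions you seek.
2. Count nonsynonymous and synonymous sites above 10% editing (N, S) and below 5% (Nw, Sw).
3. Assume weak sites prefer A and stronger unwanted editing is purged at least as well. At most NA = S × Nw/Sw strong sites then prefer A, leaving at least NG = N − NA preferring G.
4. Measure background nonsynonymous and synonymous A-to-G rates, RN and RS, at ancestral adenosines retained in two other species.
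5. Compare observed replacements at strong recoding sites with NA × RN + NG × RS.
6. Simulate repeatedly, drawing editing and substitution rates from normal distributions with binomial variances, then NA and both substitution counts from Poisson distributions. P is the fraction of totals at or below yours.
7. Estimate the adaptive fraction by removing a never-substituting share of N until the simulated median equals your count.

This is not established for flies, and cephalopod labs reach opposing results for unknown reasons. Vary the species included and the ancestral calling rule one at a time. Also try other trees, thresholds, and backgrounds from edited genes, over 200 bases from recoding sites.

Few sites or short branches will limit power, and overlapping paths are not independent. A deficit supports adaptation among strong, shared sites without identifying which ones.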